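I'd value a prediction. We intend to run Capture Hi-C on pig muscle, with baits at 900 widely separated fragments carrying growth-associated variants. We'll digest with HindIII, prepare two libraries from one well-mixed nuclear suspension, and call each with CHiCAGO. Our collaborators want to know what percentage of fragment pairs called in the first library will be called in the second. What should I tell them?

Varying proportions of fat and muscle would ordinarily be the concern, but a single suspension gives both libraries the same mixture. They will still be separate small draws from an enormous pool, scored on a fine grid. Under those conditions, a signal spanning several grid positions may stand out at one in the first draw and at its neighbour in the second.

Your scattered baits sample ligation products much as promoter baits do. I therefore suspect that real contacts will switch fragments, and that your collaborators could mistake a low percentage for a failed assay.

Warn them that it may be only a third or less. About a fifth of CHiCAGO's distinct calls, pooled across replicates, recur exactly in promoter capture, where callers range from under 10% for ChiCMaxima to about 50% for GOTHiC, and the order is no ranking of accuracy. Even there the evidence is mixed, so your pig panel needs its own check.

Bait by bait, measure how far each call lies from the nearest in the other library. If the distances cluster near zero, select a tolerance covering that cluster, initially 20 kb, accepting that it won't isolate an enhancer. Give your collaborators both percentages, with the first library's calls as denominator, and run CHiCAGO on the libraries jointly for the final list.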